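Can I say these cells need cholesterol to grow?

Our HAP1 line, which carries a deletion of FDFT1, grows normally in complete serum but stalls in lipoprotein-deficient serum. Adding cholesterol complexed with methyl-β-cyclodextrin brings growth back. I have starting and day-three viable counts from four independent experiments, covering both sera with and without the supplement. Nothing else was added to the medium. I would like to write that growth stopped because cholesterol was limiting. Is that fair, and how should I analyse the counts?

Counts like these arise when cells depend on the medium for something they cannot make. Remove the source and they stall as their stores run down. Supply it in another form and they divide again.

Cholesterol add-back gets harder to read when synthesis has been repressed with a regulator such as 25-hydroxycholesterol. There, soluble cholesterol can bring SREBP-2 target genes back on, so recovery might mean that the inhibition was cancelled. You would need to measure those transcripts in the rescued cells before claiming a shortage.

Your cells lack FDFT1, which encodes squalene synthase, and you added no oxysterol. No change in transcription can restore a deleted enzyme, so the route to cholesterol stays closed during rescue. The usual reading holds, and you can analyse the counts in the ordinary way.

1. Calculate population doublings for each well as log2(final viable count / starting viable count).

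2. Average the technical replicates, leaving one value per condition for each independent experiment.

3. Within each experiment, subtract doublings in deficient serum from doublings in deficient serum plus cholesterol. This is the rescue effect and your most important comparison. Report its mean and 95% confidence interval. With four experiments, the interval is the mean ± 3.18 times the standard error of those differences.

4. Make the same subtraction for complete serum, to see whether the supplement also affects cells that already have lipoproteins.

5. Plot all four conditions, joining points from the same experiment, and show how closely the rescued cultures approach growth in complete serum. A remaining gap could reflect the dose, the carrier or other missing lipids.

You can then write that cholesterol supply limited growth of this synthesis-deficient line in lipoprotein-deficient serum. You do not need a qPCR panel to support that sentence.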